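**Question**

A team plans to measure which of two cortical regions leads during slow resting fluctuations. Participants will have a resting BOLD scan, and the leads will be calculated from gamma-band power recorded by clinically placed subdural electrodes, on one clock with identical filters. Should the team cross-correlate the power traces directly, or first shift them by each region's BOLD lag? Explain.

**Model answer**

Comparing timing across sites invites error if each site's readout adds a different delay, because simultaneous events then seem ordered. Resting BOLD lags most likely arise this way, from local hemodynamic response timing more than blood travel. They can appear with synchronous triggers and within networks, outlasting global regression. Laboratories disagree, so a BOLD-based claim would need checking against synchronous stimulation.

That error requires a vascular response between activity and measurement. Electrodes record voltage, so there is none here, and shifting by BOLD lags would introduce an irrelevant offset. The team should cross-correlate the power traces directly, take the peak's position as the lead, and test its consistency across recording segments.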